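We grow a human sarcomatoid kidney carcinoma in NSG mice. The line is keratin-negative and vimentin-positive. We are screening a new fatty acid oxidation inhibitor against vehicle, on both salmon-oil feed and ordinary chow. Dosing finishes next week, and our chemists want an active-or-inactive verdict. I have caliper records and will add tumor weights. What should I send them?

A quick verdict from size could call an active compound inactive. In fish-oil-fed hosts, ACOX1 inhibition can strip xenografts of cancer cells while fluid, necrosis and possibly stroma appear to preserve their bulk. Support is preliminary, and your compound may differ, so examine composition directly.

Make viable burden your main readout. Ordinarily that means scoring non-necrotic, pan-keratin-positive cells, but your line needs a human-specific marker instead. Vimentin alone cannot identify stroma here.

Harvest after equal treatment times, weighing tumors before and after bisection and consistent draining. Cut complete sections at a minimum of three evenly spaced depths. Scan them edge to edge, because attractive fields hide cell loss. Blinded, and using fixed thresholds, measure human cells with intact nuclei outside the necrosis on adjacent H&E.

Burden is drained weight times those cells' share of tissue area, counting necrosis and stroma but not skin or empty spaces. Validate scoring manually and track tissue loss in each arm.

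Send the within-diet drug effects and the interaction on log burden, with size and weight as secondary results.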